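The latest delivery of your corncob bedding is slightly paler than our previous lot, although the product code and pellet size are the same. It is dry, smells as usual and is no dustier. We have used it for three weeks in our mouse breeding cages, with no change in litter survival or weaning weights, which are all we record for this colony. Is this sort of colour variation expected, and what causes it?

Yes, slight colour variation between lots is normal for corncob bedding. With no change in smell, dryness or dust, and your breeding results steady, you can carry on using it as usual.

Corncob is an agricultural product, and its shade mainly reflects three things:

1. The maize itself varies. Cobs range from almost white to reddish brown depending on the variety, so a different mix of crops changes the colour.
2. Growing and harvest conditions differ. Weather, maturity and time in storage all affect how much the cobs darken.
3. Processing has a small effect. Drying temperature and the proportions of woody ring, pith and chaff can shift the shade a little.

A difference in the source crop is the most likely explanation, although confirming that for your delivery would take the production records for the lot. If you autoclave your bedding, compare untreated samples, since autoclaving can darken it.

There is no need for extra testing or a change to your cage cleaning schedule. Just note the lot number and the date you started using it, as you would for any delivery, and quote that number if you would like the lot documentation for your files. A bag would only need setting aside if it were damp, clumped, musty or visibly mouldy.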